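Ten minutes in cold, dilute formaldehyde is enough to clump a suspension of nerve endings, probably because the linking reactions persist after the fixative is quenched. Anyone sizing the particles afterwards will overestimate how big an ending is.

Fixed nuclei err the other way. Transferred suddenly into acid for DNA imaging, they contract, so their contents read as too dense. That effect is unexplained, but both measurements partly record how the sample was handled.

**Exercise.**

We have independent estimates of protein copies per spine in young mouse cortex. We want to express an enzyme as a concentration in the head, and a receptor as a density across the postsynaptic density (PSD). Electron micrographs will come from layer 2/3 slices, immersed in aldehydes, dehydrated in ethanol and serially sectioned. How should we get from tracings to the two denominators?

**Solution.** Each count will be divided by a size measured after processing. Treatments that pull material together or draw water out change that size, and the error passes into the quotient. The heads correspond to the nuclei, because any lost volume makes their contents seem concentrated, here by up to about 1.8-fold. The enlarged clumps remind us that no correction is universal.

In such slices, heads can be markedly shrunken although PSDs are unaffected. Begin by multiplying head volume by 1.81, equivalent to 1.22 in diameter, for the enzyme, and use PSD area unchanged for the receptor. Some laboratories find no head shrinkage, so verify both choices against high-pressure-frozen tissue from the same mice, comparing head areas and PSD lengths separately in about 300 profiles per condition.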